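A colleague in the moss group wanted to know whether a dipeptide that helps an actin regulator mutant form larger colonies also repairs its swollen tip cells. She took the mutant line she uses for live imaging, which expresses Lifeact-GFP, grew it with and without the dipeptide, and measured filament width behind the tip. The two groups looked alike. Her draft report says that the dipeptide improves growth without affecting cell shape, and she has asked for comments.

The conclusion is premature, because every cell she measured carried Lifeact. This reporter alters actin dynamics and can partly correct a mutant's shape. If it has already narrowed her control filaments, the dipeptide has little left to repair.

She should grow wild type and mutant, each with and without the reporter and the dipeptide, confirm the growth benefit under those conditions, and measure calcofluor-stained filaments. Untreated mutants that look more normal with the reporter reveal suppression. For each independent replicate, she should calculate rescue as untreated width minus treated width, then subtract tagged rescue from untagged rescue and report the mean with a confidence interval. If the reporter shifts the baseline or response, she should use untagged plants and stain actin with phalloidin.

Deleting a peptidase that degrades the supplement could also uncover an effect, provided she includes untreated double mutants. A higher dose requirement would suggest nutrition, whereas stronger rescue would implicate the intact dipeptide.

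The evidence for masking is limited and comes from yeast. If clearly swollen untagged filaments also fail to respond, the reporter is not the explanation.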